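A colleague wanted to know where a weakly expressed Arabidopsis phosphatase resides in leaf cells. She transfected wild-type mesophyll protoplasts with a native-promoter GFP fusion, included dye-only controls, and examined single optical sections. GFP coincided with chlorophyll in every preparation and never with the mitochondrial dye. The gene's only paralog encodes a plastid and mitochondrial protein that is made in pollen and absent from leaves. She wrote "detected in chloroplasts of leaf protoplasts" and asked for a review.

Most people would start with a native-promoter fusion in wild type, and here that is the right choice. It can miss a compartment when a more abundant, redundant paralog is present in the same cells. That situation calls for imaging the paralog's knockout alongside wild type, with a strong-promoter fusion as a second test. Her paralog is absent from leaves, however, so knocking it out would remove nothing from the cells she imaged. Her controls are appropriate and her sentence matches the observations. She should report it as written.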